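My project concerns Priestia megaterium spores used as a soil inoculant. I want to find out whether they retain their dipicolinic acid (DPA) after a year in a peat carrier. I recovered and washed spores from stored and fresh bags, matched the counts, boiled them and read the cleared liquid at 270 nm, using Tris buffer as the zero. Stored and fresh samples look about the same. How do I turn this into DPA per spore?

A spore suspension can yield strongly UV-absorbing liquid while holding next to no DPA, even when it has never been boiled. Similar totals therefore cannot demonstrate retention. The evidence comes from Clostridium difficile mutants, so test your own material, especially since peat compounds also absorb here.

The essential addition is an unboiled partner for every spore recovery. Sample about three bags of each age. Prepare twin 1 ml suspensions containing around 2 × 10^7 spores apiece, and keep one at 37°C during the other's hour of boiling. Centrifuge, note each A270, and subtract to see what heating released.

Get your final numbers from terbium fluorescence. Each well takes 10 µl of supernatant and 115 µl of Tris-buffered saline containing 800 µM terbium chloride, with parallel wells lacking terbium. Allow 15 minutes, then read 545 nm emission under 270 nm excitation. Calibrate in the same buffer, and spike extracts with DPA to check that peat residues do not suppress the signal.

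Within the linear range, DPA per spore = (boiled concentration − unboiled concentration) × extract volume / spore count.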